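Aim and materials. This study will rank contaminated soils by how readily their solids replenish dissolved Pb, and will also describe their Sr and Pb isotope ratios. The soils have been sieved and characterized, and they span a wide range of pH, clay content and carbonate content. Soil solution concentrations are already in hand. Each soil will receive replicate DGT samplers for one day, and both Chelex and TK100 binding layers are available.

Analysis. We will rank soils on R = cDGT/csolution using Chelex alone. TK100, deployed alongside, will supply Sr and isotope ratios. Using it for everything would be simpler, but it releases protons that apparently mobilize sorbed Pb, raising R about threefold to tenfold. Because poorly buffered soils seem most affected, the ranking itself could change, and we will apply no common correction factor. Any TK100 value lacking a Chelex partner will count as an upper bound, even below 1. Since acidification remains unproven, we will measure interface pH, bulk pH and acid buffering.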